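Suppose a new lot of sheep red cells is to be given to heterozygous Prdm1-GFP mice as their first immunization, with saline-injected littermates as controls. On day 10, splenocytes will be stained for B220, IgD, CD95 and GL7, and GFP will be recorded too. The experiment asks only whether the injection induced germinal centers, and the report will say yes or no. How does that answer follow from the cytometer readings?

A hasty report might call the GL7-positive count a total of all mutated B cells, which it is not. In these spleens at about day 10, some IgD-low, CD95-positive cells are bright for GFP, show little or no GL7, and carry mutation loads like those of germinal center cells. That matters when the aim is to recover or count mutated reporter-expressing cells. Whether it matters here follows from how the readings arise.

1. Immunization activates B cells, some of which form germinal centers. These appear among B220-positive cells as an IgD-low, CD95-positive, GL7-positive cluster.

2. Let G be the frequency of that cluster among B cells in an immunized mouse, and let C be its frequency in a saline control. We assume that the littermates represent the background the immunized mice would otherwise have had.

3. The evidence for induction is then a distinct cluster for which G minus C is clearly positive, beyond the variation between mice.

4. Let M be the frequency of bright cells falling outside the GL7 gate. These cells contribute nothing to G, and leaving them out cannot create a GL7-positive cluster.

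5. A clear excess of G over C therefore demonstrates induction whatever the value of M. Nothing needs to be assumed about where the bright cells came from.

The requested answer is just yes or no, so there is no need to measure M, divide GFP into dim and bright ranges, or sequence anything. Gate live single cells, select those that are B220-positive and IgD-low, and draw the usual CD95-positive, GL7-positive gate. Apply identical boundaries to both groups, and calculate 100 times the gated events divided by the B220-positive events for each mouse.

Use the standard gate, and report that germinal centers were induced if the immunized mice show a clear population above the controls.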